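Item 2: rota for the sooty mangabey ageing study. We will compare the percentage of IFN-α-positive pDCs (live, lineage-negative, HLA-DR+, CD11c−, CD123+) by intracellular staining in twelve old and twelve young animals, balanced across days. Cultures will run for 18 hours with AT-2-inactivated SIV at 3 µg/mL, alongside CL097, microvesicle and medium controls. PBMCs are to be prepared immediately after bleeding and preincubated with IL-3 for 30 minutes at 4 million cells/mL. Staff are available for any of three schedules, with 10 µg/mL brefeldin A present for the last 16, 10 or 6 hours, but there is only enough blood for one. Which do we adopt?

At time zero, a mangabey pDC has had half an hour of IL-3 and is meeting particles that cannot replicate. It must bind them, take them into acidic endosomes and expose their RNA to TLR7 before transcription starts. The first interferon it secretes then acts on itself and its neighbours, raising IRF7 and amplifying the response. Will that cell still be producing when brefeldin A arrives? The schedules add it at hour two, eight or twelve, and everything secreted earlier is invisible to the stain. A slow, sustained response would favour waiting, whereas a short burst would be over and the cell scored as negative. Listing the steps puts no clock on them, so I cannot reason my way to which happens in a mangabey.

Here I have to rely on empirical knowledge. In this species, IFN-α transcription in response to inactivated SIV can be strong by two hours and then decline, fading sooner than in rhesus macaques. Trapping from hour two can leave plenty of positive pDCs the next morning, while a late block risks missing many responders. Direct comparisons of the schedules are thin, so the size of that loss is uncertain. Splitting one sample between blocks at hours two and eight would reveal it, should a draw yield surplus cells.

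Adopt the last 16 hours, with 10 µg/mL brefeldin A added two hours after the stimulus in every well. Keep the interval from bleeding to stimulation equally short for both age groups.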